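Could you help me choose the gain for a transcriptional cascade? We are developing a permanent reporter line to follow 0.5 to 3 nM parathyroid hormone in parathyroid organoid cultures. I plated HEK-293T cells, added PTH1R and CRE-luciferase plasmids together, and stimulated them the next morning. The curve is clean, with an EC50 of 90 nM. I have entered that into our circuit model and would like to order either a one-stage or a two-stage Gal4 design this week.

You may need neither, so replace the model's input before ordering. Your 90 nM describes transiently co-transfected cells, and integration alone can lower an EC50 a hundredfold or more. Variable plasmid load probably explains this, so don't count on adjusting DNA amounts to cure it.

1. Integrate constitutive PTH1R using a selectable Sleeping Beauty transposon and transposase. Allow about ten days of selection, with an untransfected kill control.
2. Transfect your existing reporter into the uncloned pool. Prepare receptor-free and co-transfected controls under identical conditions.
3. Give triplicate wells vehicle or hormone from 1 pM to 10 µM for 24 hours. Fit a Hill curve, confirm its plateaus, and repeat independently.
4. In organoid medium, test whether 0.5 to 3 nM gives graded responses clearing the vehicle mean plus three standard deviations.

A pass means you can drop the cascade, while a near miss calls for screening a few dozen clones. Otherwise, model the gain from the stable curve. Please don't simply rescale your present value, because the size of the shift rests on little evidence and could differ for PTH1R.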